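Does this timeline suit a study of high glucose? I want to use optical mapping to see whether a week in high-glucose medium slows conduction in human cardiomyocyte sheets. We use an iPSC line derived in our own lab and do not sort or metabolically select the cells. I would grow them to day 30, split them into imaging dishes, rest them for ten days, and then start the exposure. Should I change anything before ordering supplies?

The split on day 30 stands out, because you are taking apart a mixed culture more than three weeks old and then asking it to conduct as one sheet. In m34Sk3 cells differentiated by Wnt modulation, replating from day 21 onward gives mostly disconnected clusters, slower conduction, and irregular waves or dropped beats, despite a rest as long as yours. Replating by day 18 gives uniform conduction, as does leaving the cells in their wells. A defect of that sort could be mistaken for glucose injury or obscure it.

Whether older cardiomyocytes are less able to organise into pathways, or extra matrix makes the culture come off in clumps, or something else is responsible, you would schedule the work the same way.

Your line need not share that exact cutoff, so if you want a late split, test it first:

1. From one differentiation, replate some wells around day 15 and sister wells around day 25, at equal viable density. Include day 30 if that is the day you hope to use, and leave other wells intact.
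2. Handle each transfer alike. A workable early protocol is 5 minutes in TrypLE at 37°C, followed by seeding on Matrigel in RPMI/B27 with 10 µM Y-27632.
3. Map everything around day 40, once every sheet has had at least ten days to recover.
4. Pace at 60 and 100 beats per minute. Compare velocities, and look for intact wavefronts and a beat for every pulse.
5. Accept late splitting only if those sheets are uniform and just as fast as the early ones.

Nothing in your question requires a late split, though. I would seed all the imaging dishes on day 15, once beating is coordinated, keep intact wells of matching age, and begin the glucose exposure on day 40 as intended.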